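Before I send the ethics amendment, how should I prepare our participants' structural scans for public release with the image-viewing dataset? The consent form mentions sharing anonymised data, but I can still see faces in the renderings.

Deface every structural scan before release, since a rendered face can be matched to a photograph. I'd convert to BIDS with dcm2niix and run PyDeface on copies, including any T2 or FLAIR images. FreeSurfer's mideface is a good alternative, and AFNI's refacer suits pipelines that expect a whole head. If these scans have already been defaced, the mask has probably misregistered, so check orientation, crop the neck and rerun.

Inspect every result as a 3D rendering and in slices, confirming that the eyes, nose and mouth are gone and the frontal and temporal poles are intact. For stubborn cases, release only the skull-stripped brain. Check derivatives too, because FreeSurfer folders contain whole-head volumes that are easily uploaded by accident.

Then remove names, dates and scanner identifiers from headers, sidecars and filenames, assign fresh participant codes, and give ages in years or bands. Keep the DICOMs and the linking key private.

In the amendment, describe these steps and call the data de-identified, acknowledging a small residual risk because brain anatomy is individual. Quote the consent wording and ask the committee whether it covers unrestricted public release. Involve your data protection officer if GDPR applies, as defaced scans may still count as personal data. If the wording falls short, re-consent using the Open Brain Consent templates or offer controlled access under a data use agreement.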